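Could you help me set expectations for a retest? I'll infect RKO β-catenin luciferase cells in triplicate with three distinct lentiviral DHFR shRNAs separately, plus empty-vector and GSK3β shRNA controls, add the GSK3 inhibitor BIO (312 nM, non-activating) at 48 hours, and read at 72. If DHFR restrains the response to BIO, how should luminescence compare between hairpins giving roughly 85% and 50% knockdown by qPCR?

Let's follow one infected cell. It spends roughly the first day integrating the vector and starting to make hairpin. DHFR message then falls, with protein lagging as it decays and is diluted by division. When BIO arrives at 48 hours, the cell should be partly depleted, and it stays so while luciferase accumulates. Because DHFR is normally in excess, a cell with half its message may barely notice, whereas one with 15% is likelier to run short of reduced folate.

Could that cell grow so poorly that we lose the signal? To cancel, say, a threefold induction, we would need to lose two thirds of the cells relative to control. That is unlikely with partial depletion this brief, and a viability reading will show it.

The cell might also lose unintended transcripts. However, three distinct hairpins are unlikely to share an activating off-target effect, especially one that tracks DHFR knockdown, so agreement among them largely answers that concern.

We should therefore expect more luminescence with the 85% hairpin, with the 50% hairpin giving a smaller rise or staying near empty vector plus BIO. The difference need not be proportional to knockdown. GSK3β shRNA plus BIO should be clearly positive, and DHFR hairpins without BIO, if included, should stay near baseline.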